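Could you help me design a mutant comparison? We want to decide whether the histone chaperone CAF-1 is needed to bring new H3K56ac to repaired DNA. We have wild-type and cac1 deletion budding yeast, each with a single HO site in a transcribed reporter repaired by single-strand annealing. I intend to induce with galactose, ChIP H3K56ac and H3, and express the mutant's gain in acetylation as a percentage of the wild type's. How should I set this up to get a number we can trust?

At this kind of break, wild-type cells show no rise in H3K56ac per H3 by ordinary ChIP, because sirtuin deacetylation prevents the mark from accumulating. Your percentage would therefore have essentially zero as its denominator. You first need a visible wild-type rise.

1. Split each strain's culture, and run one half with 25 mM nicotinamide and the other without it.

2. Collect a pre-cut sample from all four cultures, induce HO, and sample closely through repair. The signal fades even with the inhibitor, so a late endpoint could make both strains look negative.

3. Immunoprecipitate H3K56ac and total H3, keeping inputs. Assay a position 0.6 kb from the break and an uncut locus such as SMC2.

4. For each locus, calculate (H3K56ac IP/input)/(H3 IP/input), then divide by the same culture's value before cutting.

5. Measure cutting, repair, and H3 loss and recovery in every culture. Either the drug or the deletion could move the ratio by changing repair or H3 levels.

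6. Examine the wild type first. A rise confined to the treated break, with similar repair and H3 recovery in both halves, fits masking by deacetylation and gives you your reference. An equal rise at SMC2, or shifted repair, points to a broader drug effect. If neither half rises, confirm cutting, drug activity and antibody specificity before interpreting anything.

7. Compare the treated strains over their whole curves, using independent cultures and taking each strain's repair timing into account. A smaller local rise in a mutant that repairs normally would support a role for CAF-1 in the mark's appearance. Its untreated half will show whether the mutant behaves differently without the drug.

Assess any reassembly defect separately, from total H3 in the untreated cultures. Calculate your percentage from the treated time courses, once the wild type has shown a clear local rise.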